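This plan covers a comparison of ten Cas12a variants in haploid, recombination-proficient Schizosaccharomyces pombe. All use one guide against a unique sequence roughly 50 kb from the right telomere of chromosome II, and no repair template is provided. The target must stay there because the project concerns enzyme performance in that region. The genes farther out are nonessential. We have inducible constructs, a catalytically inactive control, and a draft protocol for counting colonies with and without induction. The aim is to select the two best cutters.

Use loss of a marker placed between the target and the telomere as the primary outcome, replacing survival. Cut cells can discard this dispensable tip, degrade inward by some 20 kb to a repeat, and recombine to obtain a new end. Because this also removes the target, even an excellent enzyme may leave plating unchanged.

We will induce without marker selection, recover colonies on noninducing medium, and replica-plate to test for the marker. Each variant's score will be the marker-negative fraction after induction minus the marker-negative fraction without induction. Higher scores indicate more cutting. PCR will confirm that the marker is absent, because silencing near telomeres can mimic loss. If scores cluster at the maximum, we will shorten or weaken induction.

Ranking by marker loss follows from the mechanism but has not been validated. We will therefore compare high, middle and low scorers, plus the inactive control, by qPCR across the target during the first hours, normalized to an uncut locus. We will also map several survivors by PCR over tens of kilobases inward and sequence their junctions.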